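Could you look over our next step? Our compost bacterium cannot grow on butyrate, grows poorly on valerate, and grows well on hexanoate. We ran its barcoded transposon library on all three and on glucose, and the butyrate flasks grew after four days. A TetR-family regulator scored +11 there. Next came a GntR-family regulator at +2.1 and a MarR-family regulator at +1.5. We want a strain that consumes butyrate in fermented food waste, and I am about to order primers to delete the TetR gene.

Order primers for a partner too, and build both in-frame singles and the double in the same round. Your +11 measures enrichment over cells that could not grow, which even a sluggish mutant can achieve. Another repressor may control a different part of the pathway, and single insertions cannot test that combination.

To choose the partner, keep regulators with butyrate fitness above 1 and t above 4. Favor whichever scores strongly on valerate or hexanoate but not glucose. Check its neighboring operon and its homologs' targets for steps that complement the TetR targets, such as activation and oxidation. Use the hexanoate data to help identify those enzymes, because the butyrate winner may mute their negative scores. Defer unsupported hits.

Finish the double even if neither single grows. Compare all three with wild type in replicate on each acid, watching lag, rate, final density, and trade-offs. Also measure each acid's depletion in the waste, but keep the sole-carbon tests, since one acid may induce enzymes for another.

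This strategy has narrow support and cannot replace missing enzymes. If a single equals the double, use the single.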